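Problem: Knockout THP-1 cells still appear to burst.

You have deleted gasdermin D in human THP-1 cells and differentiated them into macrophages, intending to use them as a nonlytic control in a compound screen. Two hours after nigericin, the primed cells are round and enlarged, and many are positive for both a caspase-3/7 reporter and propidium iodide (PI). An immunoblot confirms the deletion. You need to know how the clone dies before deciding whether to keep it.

Possible cause: Nigericin can swell gasdermin D-deficient mouse macrophages despite active apoptotic caspases, probably by disturbing osmotic balance. Your clone could be similarly disguised. Reporter positivity cannot decide this, because pyroptotic cells also become positive.

Remedy: Keep the clone and pilot 5 mM ATP beside nigericin. ATP is the better trigger for reading shape in mouse cells, but findings differ among labs, and you must verify that your human line responds.

1. Prime parental and knockout cells, including ATP wells with NLRP3 inhibited.
2. Load the reporter and 0.1 µg/mL PI two hours before triggering.
3. Capture a baseline, then film from stimulation every few minutes, continuing beyond two hours.
4. Subtract each cell's reporter onset time from its PI onset time. Let the parental spread define simultaneous onset.
5. Call shrinkage and fragmentation with a clear reporter lead apoptosis, even if the cell later bursts. Call swelling with simultaneous signals primary lysis. Mark conflicts as ambiguous and disregard passing blebs.

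Strong caspase-3 and caspase-8 cleavage on a blot would further support apoptosis.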